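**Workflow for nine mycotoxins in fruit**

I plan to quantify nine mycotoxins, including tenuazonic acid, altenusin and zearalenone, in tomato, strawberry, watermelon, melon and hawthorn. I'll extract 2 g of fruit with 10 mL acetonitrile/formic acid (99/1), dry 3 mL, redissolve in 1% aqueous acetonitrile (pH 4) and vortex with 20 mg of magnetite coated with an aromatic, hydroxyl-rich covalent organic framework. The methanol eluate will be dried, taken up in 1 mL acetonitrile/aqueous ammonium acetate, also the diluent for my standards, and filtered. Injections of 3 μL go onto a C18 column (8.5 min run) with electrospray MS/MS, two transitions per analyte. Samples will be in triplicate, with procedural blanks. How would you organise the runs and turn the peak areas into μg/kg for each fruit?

The 3 mL aliquot nominally represents 0.6 g of fruit. However, juicy fruit adds roughly 1.8 mL of miscible water to the extractant, making it nearer 0.5 g. The nominal conversion, μg/kg = 1.67 × ng/mL, could therefore read about 15% low.

That aliquot contains only about 5 ng of a toxin present at 10 μg/kg, against milligrams of sugars and acids and roughly 0.1 to several milligrams of phenolics. Sugars mostly stay in the water, but an aromatic, hydroxyl-rich sorbent also collects phenolics. These may compete for 20 mg of sorbent, especially in hawthorn and strawberry, and then elute in methanol. Even 1% carry-through exceeds the analyte hundreds of times or more. The small injection helps, but in an 8.5 min run, ionisation changes of tens of percent are plausible, varying by fruit and toxin. Matching the diluent cannot correct this, and blanks and ion ratios can look normal.

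Solvent standards alone would therefore give biased results. Prepare a matrix-matched curve of six or more levels for each fruit by spiking processed blank extract, adding isotope-labelled standards where available. Measure recovery with fruit spiked before extraction. Run each fruit as a block of blanks, curve and samples, with a matrix check about every ten injections. Confirm identity by retention time and ion ratio, then read concentration C in ng/mL from that fruit's curve. Report μg/kg = 1.67 × C/R, where R is fractional recovery calculated on the same nominal basis, which also corrects the water dilution.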